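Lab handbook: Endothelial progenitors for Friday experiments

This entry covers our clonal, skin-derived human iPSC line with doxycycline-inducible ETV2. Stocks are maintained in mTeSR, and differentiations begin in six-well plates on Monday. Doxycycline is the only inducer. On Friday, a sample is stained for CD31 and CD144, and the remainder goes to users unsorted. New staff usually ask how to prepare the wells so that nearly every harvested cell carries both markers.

Most people would first seed lightly and reach for Advanced DMEM/F12, as in mesoderm protocols. Here, expect that medium to leave roughly two thirds of the cells unconverted.

1. On Monday, seed 2 million single cells per well on Matrigel in mTeSR with 10 µM Y-27632. The high density allows for later losses.
2. On Tuesday, verify near confluence and rinse, because leftover mTeSR carries insulin.
3. Add plain DMEM/F12 with 1 µg/mL doxycycline. Read the bottle carefully, since this choice matters most. The Advanced version, ITS and standard B-27 all contain insulin, which reduces purity. Omit serum and growth factors too.
4. On Wednesday and Thursday, replace with the same medium to sustain induction. Do not enrich it when cell numbers drop, as that is expected.
5. On Friday, at 72 hours, harvest with Accutase and stain. Expect over 95% double-positive cells. If purity is lower, check the bottle and Tuesday's confluence first.
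6. Record viable cells harvested × double-positive fraction ÷ cells seeded. This yield will be below one and determines how many wells to plate next time.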